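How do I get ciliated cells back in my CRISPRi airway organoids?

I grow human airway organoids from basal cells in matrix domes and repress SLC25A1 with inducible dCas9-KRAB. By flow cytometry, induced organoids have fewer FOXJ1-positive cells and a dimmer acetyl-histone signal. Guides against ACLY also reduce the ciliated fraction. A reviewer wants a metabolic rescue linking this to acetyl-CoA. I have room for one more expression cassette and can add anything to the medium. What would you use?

Most people would choose ACSS2 and add acetate, but raising total acetyl-CoA that way need not replace what citrate supplies. In airway basal cells with poor citrate export, expect no recovery and probably a further loss of ciliated cells.

Spend your cassette on SLC13A5, because these cells can barely import citrate without it. Compare organoids with and without added citrate, and verify uptake in washed cells. Look for a partial return of the FOXJ1-positive fraction, backed by early accessibility and H3K27 acetylation at FOXJ1. Include a goblet marker to catch a general block. In parallel lines, compare wild-type SLC25A1 with equally expressed, transport-dead R282H.

If the reviewer insists on ACSS2, vary enzyme and acetate separately with both targeting and control guides, and check whether your medium already supplies plenty of acetate. Measure the effect yourself, since its size in organoids is uncertain. Worsening could reflect separate pools or harm from overexpression. It would not exclude acetyl-CoA, and citrate rescue alongside your ACLY result would support the citrate route.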